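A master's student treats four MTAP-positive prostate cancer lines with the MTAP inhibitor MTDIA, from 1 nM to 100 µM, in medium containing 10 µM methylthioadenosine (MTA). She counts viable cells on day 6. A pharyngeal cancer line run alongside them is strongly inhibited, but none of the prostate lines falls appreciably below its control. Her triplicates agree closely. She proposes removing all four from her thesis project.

**Question 1. Do her counts justify removing the lines?**

They do not. In slow responders, the IC50 can drop a thousandfold or more, becoming nanomolar by day 12. Such cells may buffer MTA at first by raising MTAP, although that link is only correlative. Neither close triplicates nor a responsive pharyngeal line shows that the prostate cells were exposed for long enough.

**Question 2. What experiment would settle the matter?**

She should run the dose series for at least 12 days with 0, 10 and 20 µM MTA, since 10 µM may be too little. She should replace medium and both compounds every 48 hours, and count and replate on days 4, 8 and 12. After correction for discarded cells, the IC50 is the dose giving half the count of the matching MTA-only control.

**Question 3. When may she remove a line?**

She may remove it only if its curve stays flat throughout. Until then, it is unresolved. Because the schedule derives from only a few lines, she should keep treating any whose IC50 is still declining.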